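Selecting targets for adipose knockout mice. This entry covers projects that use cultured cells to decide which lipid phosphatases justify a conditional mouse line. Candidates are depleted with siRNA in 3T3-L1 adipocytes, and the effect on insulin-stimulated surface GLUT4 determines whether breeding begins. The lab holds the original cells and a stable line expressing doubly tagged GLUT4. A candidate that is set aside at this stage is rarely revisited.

1. Perform the deciding knockdowns in parental cells. In at least one 3T3-L1 line, tagged GLUT4 largely misses siRNA effects on the endogenous protein. That line only about doubles total GLUT4, and its reporter fractionates normally and remains sensitive to acute Akt inhibition, so such checks cannot justify rejecting a candidate.

2. Serum-starve for 2 h in bicarbonate-buffered medium, then give 0, 0.5 or 100 nM insulin for 20 min. This covers basal, submaximal and maximal responses.

3. Stain live cells with LM048 at 10 µg/ml for 2 h at 4°C, so that only surface GLUT4 is labelled. Fix in 4% paraformaldehyde and add a fluorescent anti-human secondary antibody.

4. Measure total GLUT4 before assigning a trafficking defect. Surface signal also depends on abundance, and possibly on conformation.

5. Record negatives as "not detected". This assay finds most known regulators but misses some, including Akt1/2, whose knockdown affects the reporter more at submaximal insulin.

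6. If throughput demands the reporter, test it first. Plate both lines together with non-targeting, Rab10 or Trarg1 siRNA, with and without 100 nM insulin, and repeat three times. This checks the very response on which selection depends.

7. Co-stain surface transferrin receptor. If its responses differ between lines, correct the transfection before proceeding, because unequal delivery would confuse the comparison.

8. Compare surface/total ratios, taken from endogenous GLUT4 in parental cells and from the tags in reporter cells. If the endogenous ratio falls and the reporter's falls as far, use the reporter provisionally for trafficking. Otherwise, screen in parental cells, and do not explain away reporter negatives as residual protein or redundancy.

9. Retest every serious candidate that was negative in the reporter using steps 1 to 4, so that a real regulator is not discarded. Choose the mouse lines from the parental results.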